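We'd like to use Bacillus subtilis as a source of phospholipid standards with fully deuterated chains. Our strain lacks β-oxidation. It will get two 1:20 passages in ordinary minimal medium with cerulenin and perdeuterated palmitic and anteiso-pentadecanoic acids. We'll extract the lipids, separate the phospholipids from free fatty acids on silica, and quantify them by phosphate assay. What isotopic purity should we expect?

Unincorporated feed would ordinarily be the first worry, but your silica step removes it. What remains uncertain is a purity that depends on outgrowing a product of the cells' own metabolism. The fold increase in biomass tells you how far the starting molecules have been spread, while any newly made ones go uncounted.

Your 400-fold expansion therefore makes 99.75% supplied chains a ceiling. Native chains would be unlabeled, yet their lipids would register in the phosphate assay. You would overestimate the concentration of labeled standard, and hence of anything measured against it.

I can't give you a figure for passage two. Clearance and adaptation can need five to eight passages in heavy-water medium, conceivably because synthesis tails off slowly, and your medium may need a different number. Buy enough labeled fatty acid for eight small cultures plus the production batch. Check every passage by GC/MS of the methyl esters, and pair each with a cerulenin culture given no fatty acids, where growth would expose an ineffective inhibitor. Scale up when unlabeled chains meet your specification, and put the final batch's measured purity on the vial.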